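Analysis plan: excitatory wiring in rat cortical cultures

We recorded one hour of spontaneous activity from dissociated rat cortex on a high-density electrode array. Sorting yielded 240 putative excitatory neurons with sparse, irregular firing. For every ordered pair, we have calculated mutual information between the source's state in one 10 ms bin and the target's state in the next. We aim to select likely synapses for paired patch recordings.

Mutual information also rewards predicted silence, so anticorrelated, mostly unconnected pairs can crowd the top ranks. We will sign each score by its lagged correlation, report the tail's negative fraction, and retain only positive pairs. This takes priority over background correction because it can multiply the yield at fixed precision severalfold.

True synapses can appear negative at the wrong lag. If timing proves precise and delays vary, we will first scan lags in 1 ms bins and take signs at each cross-correlation peak, validating this untested combination on simulated cultures.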